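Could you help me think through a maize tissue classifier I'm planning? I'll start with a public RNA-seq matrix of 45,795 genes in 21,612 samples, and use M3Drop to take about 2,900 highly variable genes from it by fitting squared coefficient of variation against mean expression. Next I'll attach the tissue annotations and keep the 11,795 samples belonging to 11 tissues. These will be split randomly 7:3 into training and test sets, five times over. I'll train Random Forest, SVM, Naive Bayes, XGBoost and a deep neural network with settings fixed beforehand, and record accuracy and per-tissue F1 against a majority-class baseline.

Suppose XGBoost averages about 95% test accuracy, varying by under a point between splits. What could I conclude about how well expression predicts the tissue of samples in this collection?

I first notice that the genes are chosen before splitting, so the test samples influence the feature list. However, the selection never sees tissue labels, and with thousands of samples the training data alone would give a very similar variability ranking. Any optimism from that should be negligible. Picking the best of five fixed models also adds little with roughly 3,500 test samples.

Next I consider that replicates from the same project will fall on both sides of a random split, allowing the model to use study signatures. That could make accuracy higher than it would be for a new laboratory's data. But the question concerns samples in this collection, which is what random splitting assesses, and differences between maize tissues are generally too large for study signatures to be the main explanation.

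I would conclude that expression predicts annotated tissue very well in this collection, with XGBoost correctly labelling about 19 in 20 held-out samples across these 11 tissues, consistently between splits. I'd present that beside the majority-class baseline and use per-tissue F1 to identify any weaker tissues. I would only need to hold out whole projects to extend the 95% figure to new studies.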